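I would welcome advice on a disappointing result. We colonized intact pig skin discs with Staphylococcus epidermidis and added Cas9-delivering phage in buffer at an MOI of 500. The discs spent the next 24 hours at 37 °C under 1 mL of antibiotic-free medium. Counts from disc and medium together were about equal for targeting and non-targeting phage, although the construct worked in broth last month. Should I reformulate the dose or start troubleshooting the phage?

Dosing in plain buffer can give a false negative on skin exposed to air. The liquid evaporates within about 15 minutes, probably stalling Cas9 expression long before killing is complete, and a hydrogel is then the first thing to try. Your discs were submerged throughout, however. The bacteria never lacked water, so take the result as a real lack of detectable killing under these conditions and troubleshoot as usual.

1. Re-titer both stocks, since activity may have fallen in storage.
2. Count bacteria on spare discs at the time of dosing. Divide the particles added by that count to get the actual MOI, because growth after inoculation lowers it.
3. Repeat the liquid killing assay with the same stock and isolate, in both broth and your disc medium.
4. Test a few recovered colonies for susceptibility to the targeting phage.

If those checks pass, run a dose series in the same buffer. At each dose, subtract the targeting group's mean log₁₀ CFU from the non-targeting group's.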